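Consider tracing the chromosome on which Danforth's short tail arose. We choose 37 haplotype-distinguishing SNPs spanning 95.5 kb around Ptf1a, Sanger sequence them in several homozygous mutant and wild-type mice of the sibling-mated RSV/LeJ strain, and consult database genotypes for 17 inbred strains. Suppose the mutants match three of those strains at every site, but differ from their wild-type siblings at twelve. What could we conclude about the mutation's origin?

We would infer that the mutation arose on a haplotype shared with those three strains, distinct from the one carried by the wild-type siblings. Such a difference can survive sibling mating because selecting short-tailed carriers each generation keeps the mutation and its flanking DNA segregating.

Could recombination have replaced the original flanks since then? At roughly 0.5 cM per megabase, 95.5 kb gives about one crossover per 2,000 meioses. Even over a couple of hundred generations, the transmitted segment would probably remain intact, and a crossover would tend to make it partly resemble its wild-type partner, whereas we see a complete match to another known haplotype. Twelve new mutations producing that match are less plausible still.

Our reading therefore holds: the mutation most likely arose on a chromosome related, in this region, to those of the three strains, and that segment has travelled with it in RSV/LeJ. Since all three match equally, we have identified an ancestral haplotype without singling out a founder strain.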